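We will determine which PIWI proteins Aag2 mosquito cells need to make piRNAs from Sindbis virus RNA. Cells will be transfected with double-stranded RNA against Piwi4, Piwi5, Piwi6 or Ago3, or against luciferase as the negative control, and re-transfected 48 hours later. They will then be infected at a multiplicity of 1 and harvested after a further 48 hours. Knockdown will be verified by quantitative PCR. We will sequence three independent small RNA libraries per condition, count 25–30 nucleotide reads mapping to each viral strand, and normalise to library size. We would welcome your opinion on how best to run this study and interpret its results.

A reproducible fall in viral 25–30 nucleotide reads relative to the luciferase control would identify the depleted protein as needed for piRNA production. Compare strands separately, and examine the 1U and 10A biases and ten-nucleotide overlaps to identify ping-pong partners. Check all four transcripts in each knockdown, since related PIWI sequences can be cross-silenced.

Could fewer piRNAs simply reflect less viral RNA? That would require a knockdown to suppress Sindbis replication substantially. Removing a PIWI protein is more likely to leave replication unchanged or increase it, and any general effect of transfecting double-stranded RNA is shared by the control. The libraries also contain 21 nucleotide viral siRNAs, made independently by Dicer-2. A shortage of viral RNA would lower these too, whereas a biogenesis defect would selectively remove piRNAs.

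Substrate shortage is therefore an unlikely explanation, and the planned data would reveal it. Run the study as designed, report both size classes, and read selective piRNA loss as a requirement for that PIWI protein.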